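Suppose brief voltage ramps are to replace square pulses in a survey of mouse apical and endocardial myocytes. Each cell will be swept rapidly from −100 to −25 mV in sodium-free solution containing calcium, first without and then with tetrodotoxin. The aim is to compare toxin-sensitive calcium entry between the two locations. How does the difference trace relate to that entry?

At any ramp voltage, the recording contains calcium influx, pipette cation efflux through sodium channels, and background:

I_before = I_Ca + I_efflux + I_background.

Tetrodotoxin blocks the first two, giving:

I_before − I_after = I_Ca + I_efflux.

These terms have opposite signs. Both Cs⁺ and K⁺ produce efflux, and in mouse apex Cs⁺ overwhelms the calcium term. The difference equals I_Ca only when efflux is zero, which requires an impermeant cation. N-methyl-D-glucamine (NMDG⁺) qualifies, and exposes the apical current at room temperature. Therefore, substitute 150 mM NMDG⁺ for pipette Cs⁺ and keep solutions identical between locations.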